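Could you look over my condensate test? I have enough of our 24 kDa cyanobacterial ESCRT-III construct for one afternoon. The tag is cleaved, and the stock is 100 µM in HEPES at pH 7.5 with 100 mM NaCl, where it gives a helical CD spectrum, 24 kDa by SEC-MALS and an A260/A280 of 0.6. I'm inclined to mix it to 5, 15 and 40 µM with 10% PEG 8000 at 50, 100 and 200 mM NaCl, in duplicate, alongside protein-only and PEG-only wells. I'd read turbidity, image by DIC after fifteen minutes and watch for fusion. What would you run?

A PEG and salt screen works best when the protein starts out soluble and dispersed, so that anything appearing afterwards reflects the new conditions. That deserves a thought with a bacterial ESCRT-III protein, because these often form large rings or rods that PEG could simply bundle into cloudy clumps. Your SEC-MALS mass matches the monomer, though, so preformed assemblies are unlikely to dominate this stock. The helical CD spectrum argues against gross misfolding, the A260/A280 of 0.6 gives little reason to suspect nucleic acid is driving condensation, and the cleaved tag removes another common cause.

The protein could still polymerise or aggregate once crowded, and turbidity alone would not distinguish that from liquid separation. Your imaging addresses this, since round droplets that merge and relax look quite different from fibres or irregular clusters. Round particles that never fuse would be ambiguous, as they might have gelled quickly, but you would lose nothing by discovering that in a first screen. The protein-only and PEG-only wells will show whether either component produces objects by itself.

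The mixing is feasible even at the tightest corner. At 40 µM, your stock takes up 40% of the volume and contributes 40 mM NaCl, leaving room for concentrated PEG and a final salt concentration of 50 mM. Ten percent PEG is a strong push, so droplets would show that this construct can condense under crowding, without establishing that the native protein does so in cells. A negative result would likewise apply only to this range and timescale.

I would run exactly what you have described, with all nine conditions in duplicate, both sets of controls, turbidity, and DIC at fifteen minutes. Spend whatever remains of the afternoon watching for fusion in the wells with the clearest droplets.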